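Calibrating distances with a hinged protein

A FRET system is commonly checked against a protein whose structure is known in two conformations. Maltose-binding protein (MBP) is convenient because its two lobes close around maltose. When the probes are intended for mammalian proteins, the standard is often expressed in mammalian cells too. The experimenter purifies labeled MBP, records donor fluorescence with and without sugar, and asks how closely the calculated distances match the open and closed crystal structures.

Sugar-free buffer does not guarantee an empty pocket. Wild-type-pocket MBP from mammalian cells can remain closed after extensive washing and ion exchange, apparently because it retains a host ligand. The rapid release of maltose, whose affinity is only micromolar, does not predict the release of another molecule. Calling this material open introduces an error equal to the entire movement, often several ångströms. Both states must therefore be established deliberately.

1. Weaken the pocket with W340A. This is the decisive step, and it shifts the maltose Kd from about 2 µM to 280 µM.
2. Titrate the labeled mutant. Since occupancy = [L]/(Kd + [L]), use about 10 mM maltose (97%) instead of 1 mM (78%).
3. Use one pair that shortens on closure and one that lengthens. If both read closed and neither responds, suspect bound ligand before faulty probes.
4. In each state, divide donor fluorescence with acceptor by that without it. Repeat with a construct lacking the acceptor site, and calculate E = 1 − (sample ratio/control ratio).
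5. Assign the open structure only after observing opposite, saturable responses of roughly the predicted size.
6. Obtain distances from E = 1/[1 + (r/R₀)⁶], where R₀ is the Förster distance. Direct inversion modestly understates changes when distances are heterogeneous, so average the equation over a Gaussian distribution and solve for its mean. For short linkers, assume a full width at half maximum of 8 Å and check 6–9 Å. This correction cannot explain an absent response.

Where the native pocket must be retained, consider bacterial expression or unfolding and refolding, followed by the same test. Evidence for carryover is limited, and the ligand, possibly glycogen, is unidentified. Expect it with HEK293T cells and test for it in other hosts and proteins. A preparation that already switches fully needs no mutation.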